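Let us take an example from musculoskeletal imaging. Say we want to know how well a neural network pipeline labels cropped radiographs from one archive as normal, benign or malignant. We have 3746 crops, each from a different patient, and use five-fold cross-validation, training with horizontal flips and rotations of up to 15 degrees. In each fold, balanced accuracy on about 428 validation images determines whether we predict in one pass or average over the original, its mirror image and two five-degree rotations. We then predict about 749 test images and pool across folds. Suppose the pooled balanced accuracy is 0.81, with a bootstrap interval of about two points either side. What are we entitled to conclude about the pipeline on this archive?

The natural reading is that the pipeline, given a crop from a new patient in this archive, achieves an average recall of about 81% across the three classes, where guessing would give 33%. Each patient contributes one crop and is tested once, by a model that never trained on that patient.

We might hesitate over the choice of prediction mode. Taking the better of two options sounds like a way to flatter a score, and it would be if we chose by looking at the test images. Here, however, we choose on the 428 validation images and measure on a separate 749. The winning validation score is slightly optimistic, but we do not report it. If a mode wins through luck on the validation images, that luck does not carry over to the test set. At worst we pick the slightly poorer mode, and the test score records the cost.

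We might also ask whether folds that chose different modes can be pooled. They can, because the procedure we are evaluating is the same in every fold: train the network, choose the mode on validation data, then predict. The choice is a fitted setting, much like the network weights, which also differ between folds. Moreover, the network has already been trained on flips and rotations larger than five degrees, so the two modes should agree on most images, and we would expect their scores to differ by only a point or so.

The first reading therefore stands. We may conclude that the whole pipeline, including its rule for choosing a prediction mode, has a balanced accuracy of about 0.81 on crops from this archive, with a plausible range of roughly 0.79 to 0.83.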